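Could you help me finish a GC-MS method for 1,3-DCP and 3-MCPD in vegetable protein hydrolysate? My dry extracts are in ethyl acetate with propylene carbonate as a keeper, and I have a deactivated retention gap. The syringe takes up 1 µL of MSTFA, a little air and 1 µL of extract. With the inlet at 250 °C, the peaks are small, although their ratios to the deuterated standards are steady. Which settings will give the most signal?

Your peaks come from derivatives formed during the brief time that reagent and alcohols share the liner. MSTFA boils near 130 °C, so at 250 °C it is probably swept away before the reaction finishes. The deuterated standards suffer equally, which keeps your ratios steady.

Begin at 100 °C, with 60 seconds splitless and the oven at 60 °C. Other laboratories report mixed results, so test 70, 100, 130 and 250 °C with four injections each. Going too cold impairs reaction and transfer.

Make a reference by heating equal volumes of standard and MSTFA at 70 °C for 60 minutes under an unpierced septum. Divide each co-injection area by the reference area, corrected to equal injected amounts. Choose the temperature by this apparent yield and its precision for the weaker analyte, ignoring isotope ratios.

Expect only a third to a half. If your inlet is programmable, ramp from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, for roughly half or better. Calibrate with identical injections, and run blanks after high standards.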